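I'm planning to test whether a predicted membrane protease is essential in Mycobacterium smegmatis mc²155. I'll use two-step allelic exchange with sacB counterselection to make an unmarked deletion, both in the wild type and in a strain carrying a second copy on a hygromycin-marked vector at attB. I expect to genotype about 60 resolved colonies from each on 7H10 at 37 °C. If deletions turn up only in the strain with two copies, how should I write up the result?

Report the colony counts, but plan one more transformation before you use the word essential. Your screen measures whether you can isolate the mutant, and a mutant that is hard to isolate may still grow well. In this same strain, direct deletion of pdtaS can fail, yet a deletion made with a second copy at attB survives removal of that copy and grows almost normally in standard medium.

Try exchanging your integrated copy for an empty vector.

1. Take a deletion from the two-copy strain and confirm that its only intact protease gene is at attB.
2. Prepare two kanamycin-marked attB vectors, one empty and one carrying the gene. The second shows whether exchange works when the cell loses nothing by it.
3. Electroporate equal amounts into separate aliquots of the same competent cells.
4. Plate on kanamycin alone, since hygromycin would select for the copy you want gone. Keep incubating after the control colonies appear, so that you catch slow growers.
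5. Patch colonies to find those that have lost hygromycin resistance. Confirm by PCR and Southern blot that the empty-vector candidates have no intact gene anywhere.
6. Calculate verified swaps per microgram of DNA for each vector. Raw colony counts can mislead, because a transformant can gain the new marker and keep the old copy.

If only the gene-carrying vector swaps in, write that the data support essentiality on 7H10 at 37 °C. If nulls are very rare, sequence them for suppressors. If neither vector swaps in, troubleshoot the exchange or move to regulated depletion. If the yields are similar, report the protease as dispensable under those conditions, keep the null, measure its growth and complement any defect.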